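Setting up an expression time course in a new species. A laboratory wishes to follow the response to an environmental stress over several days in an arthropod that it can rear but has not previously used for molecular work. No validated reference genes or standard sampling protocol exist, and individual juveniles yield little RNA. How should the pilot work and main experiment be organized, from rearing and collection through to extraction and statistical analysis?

Work backwards: establish a reliable extraction, run a small pilot time course, and only then commit to the main experiment. A good default is RNA-seq on pools of stage-matched juveniles, which needs no reference genes and identifies candidates for later qPCR.

- Standardise rearing first. Fix temperature, photoperiod, food and density, and synchronise animals by hatching or moult, since the moult cycle can swamp a stress response.

- Test extraction on pools of 1, 5, 10 and 20. Snap-freeze, homogenise thoroughly with beads in lysis buffer, and use a low-elution-volume column with DNase. Choose the smallest pool that reliably gives about 200 ng by fluorometry. Inspect the traces, because arthropod 28S often splits and lowers integrity scores.

- Pilot three or four stress levels and choose one with a measurable effect but little mortality. Rehearse collection so that each sample is frozen within a minute or two.

- For the main experiment, sample at baseline and perhaps 6, 24, 48 and 96 hours, with controls at every time to account for development and daily rhythms. Use four to six independent containers per treatment and time, harvesting each once, and set up spares.

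- Randomise container positions and balance treatments and times across extraction and library batches. Aim for 20 to 30 million read pairs per sample, assembling a transcriptome if there is no genome.

- Analyse counts in DESeq2 or edgeR with cohort, treatment, time and the treatment by time interaction, which tests whether the response changes over time. The container is the replicate.

If only a few known genes matter, qPCR is cheaper. Screen six to eight reference candidates across all conditions, keep the best two or three, and require primer efficiencies of 90 to 110%. If individual variation matters, use single animals with a low-input library kit. Either way, record stage at every harvest, because stress often delays development.

If the species is a Daphnia, keep one brood per pool, since broods matched for age and instar can still differ in moult phase and mimic a treatment effect. Read phase from chitin synthase 1 (kkv) and neverland1 (nvd1), after checking that they rise before moulting in your species. If broods split into sub-stages, compare treatments within those and include remaining phase variation as a covariate.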